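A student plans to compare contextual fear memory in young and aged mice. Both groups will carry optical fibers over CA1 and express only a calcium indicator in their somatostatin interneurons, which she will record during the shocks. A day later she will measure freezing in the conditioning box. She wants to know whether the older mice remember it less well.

**1. When can a standard context test mislead?**
It can miss fear stored while these interneurons were silenced, which emerges when silencing returns. Findings vary among labs, so anyone silencing them should check with OFF-ON-OFF sessions in training and novel contexts, in counterbalanced order.

**2. Does her light create that problem?**
No. It only excites an indicator, so there is no imposed silencing to repeat.

**3. How should she proceed?**
She should run the ordinary context test and compare the ages, with the usual checks of baseline movement and shock sensitivity.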